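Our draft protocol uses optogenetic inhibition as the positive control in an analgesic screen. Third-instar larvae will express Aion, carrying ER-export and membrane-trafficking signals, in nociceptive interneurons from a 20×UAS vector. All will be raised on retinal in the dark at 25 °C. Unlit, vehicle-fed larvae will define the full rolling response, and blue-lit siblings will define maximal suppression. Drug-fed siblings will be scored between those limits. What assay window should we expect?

Comments. The top of your scale assumes that an installed switch does nothing while it is off. Yet this switch combines improved transport with very high production. When more of a protein reaches its place of work, less is required, and the surplus can interfere with normal function even at rest.

Expect a narrower window than healthy larvae would give. The unlit animals will already respond poorly, and the lit ones will probably still roll sometimes, since silencing reduces the response without abolishing it. Modest analgesics could be lost in the remaining gap. Blue light may still lower rolling, so a working positive control won't reveal the fault.

With its added targeting signals, Aion needs less expression than its parent. In this circuit 20×UAS impairs nociception before illumination, by an unknown mechanism, and 5×UAS provides enough for inhibition. Revise the protocol as follows.

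1. Substitute a 5×UAS line, such as pUAST-attB at attP2.
2. Check that unlit, retinal-fed larvae roll like parental and no-retinal controls. If they don't, exclude light leaks and lower expression.
3. Set the suppressed limit with 30 seconds of 460 nm light at 0.08 mW/cm².
4. Measure the window in that line before screening any compounds.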